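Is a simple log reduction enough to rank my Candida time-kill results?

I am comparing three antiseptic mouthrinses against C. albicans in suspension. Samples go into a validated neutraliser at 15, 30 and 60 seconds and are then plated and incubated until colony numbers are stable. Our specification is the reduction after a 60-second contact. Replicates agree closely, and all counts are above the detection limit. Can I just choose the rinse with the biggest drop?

Yes. Early counts mislead when cells remain for days in a fungistatic drug, such as fluconazole with a partner, and survivors have time to grow back. Those combinations need ranking at 72 h.

Your exposure ends at neutralisation, and your last sample already matches the specified contact time. Calculate log₁₀(initial CFU/ml) − log₁₀(CFU/ml at 60 seconds), allowing for dilution in the neutraliser. Choose the largest reduction, treating differences within replicate variation as ties, and report it as killing after one minute of contact.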